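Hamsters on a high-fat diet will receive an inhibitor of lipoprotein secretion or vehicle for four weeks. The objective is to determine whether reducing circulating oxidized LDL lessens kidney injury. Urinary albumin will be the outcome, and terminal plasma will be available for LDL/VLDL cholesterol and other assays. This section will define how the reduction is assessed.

Cholesterol alone will not establish depletion. In wild-type C57BL/6 mice, brief 4APP treatment halves LDL/VLDL cholesterol while isolated LDL's oxidation per unit of protein nearly doubles, suggesting an approximately constant oxidized total. Whether this carries over to our drug and species is not established.

We will therefore first try oxidized LDL per plasma volume as the criterion. Equal antioxidant-protected volumes from each arm, equally diluted into the linear range, will undergo apoB capture and E06 detection. Should that signal fall clearly less than cholesterol, we will report that cholesterol overstates depletion.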